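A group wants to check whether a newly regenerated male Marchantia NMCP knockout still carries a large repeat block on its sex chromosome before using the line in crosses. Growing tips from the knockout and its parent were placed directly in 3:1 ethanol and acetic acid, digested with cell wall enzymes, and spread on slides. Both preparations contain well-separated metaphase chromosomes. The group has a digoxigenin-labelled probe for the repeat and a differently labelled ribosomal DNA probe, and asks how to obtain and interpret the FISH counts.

A true FISH signal requires both that the target be present and that the preparation allow its detection. Ignoring background, we can therefore write:

Fraction of spreads with signal = fraction carrying the target × probability of detecting it when present.

To read the first quantity as the second, detection must be high in both genotypes. That condition can fail in formaldehyde-fixed nuclei, where a treatment suitable for wild type can leave an NMCP knockout blank despite an abundant target. Such an experiment should begin at 0.1% formaldehyde, with a pilot in both genotypes.

These tips went directly into ethanol and acetic acid, which fix without formaldehyde crosslinks. That source of unequal detection is absent, and a formaldehyde series would contribute nothing. The ordinary procedure follows from the equation.

1. Select complete, well-separated metaphases by their DAPI images. This prevents chromosomes lost during spreading from being counted as missing targets.
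2. Denature and hybridize the parental and knockout slides together, using one mixture of the two probes. Give them the same washes, antibody detection and imaging settings.
3. Confirm that the parent shows the expected sex chromosome signal. This establishes that the repeat probe and its detection reagents work.
4. Confirm ribosomal DNA signal in each spread, and record any failures. This checks that the individual spread supports hybridization.
5. For each genotype, divide the number of usable spreads showing the repeat on the expected chromosome by the total number of usable spreads. Repeat the count on preparations from separate tips.

When the controls work consistently, the detection term should be near one, and the counts can be read directly. Consistent signal means that the knockout retains the block. Consistent absence suggests loss or substantial reduction, which should be confirmed on genomic DNA before crossing.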